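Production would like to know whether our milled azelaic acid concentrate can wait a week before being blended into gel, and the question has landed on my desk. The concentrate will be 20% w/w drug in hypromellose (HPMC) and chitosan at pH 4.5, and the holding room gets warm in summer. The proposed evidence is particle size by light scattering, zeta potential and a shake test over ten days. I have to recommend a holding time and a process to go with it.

All three tests could pass while the concentrate grows micron-sized needles. Scattering mostly follows the nanoparticles, so I can't sign off a hold on that evidence. Very fine batches, under about 400 nm, often have needles from the outset, and heat makes coarser ones fail as well.

At this loading I want 3.0% HPMC and 0.3% chitosan, milled with continuous cooling on 0.45–0.55 mm polystyrene beads at 4000 rpm for 240 minutes. That gives ten needle-free days at room temperature, though not reliably at 40 °C. Extra HPMC won't save a zirconia-milled batch.

The deciding evidence will be microscopy at 200× and 500×, on day zero and after ten days sealed at both temperatures. I'll redisperse, seal thin undiluted films on slides, and compare them with unmilled material and the starting images. Any needles over 2 µm disqualify the batch.

Passing won't give us a shelf life, and the finished gel needs its own examination. I'll recommend the week only for a process that passes at both temperatures and also holds its size and redisperses.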